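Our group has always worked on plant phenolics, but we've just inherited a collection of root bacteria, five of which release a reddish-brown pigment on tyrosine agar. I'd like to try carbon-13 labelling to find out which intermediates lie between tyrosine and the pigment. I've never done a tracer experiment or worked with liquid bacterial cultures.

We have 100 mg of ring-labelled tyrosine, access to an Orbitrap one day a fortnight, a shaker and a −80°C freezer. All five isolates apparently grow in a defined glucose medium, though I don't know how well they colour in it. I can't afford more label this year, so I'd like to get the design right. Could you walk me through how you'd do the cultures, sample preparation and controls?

I'd work everything out with unlabelled tyrosine first. Grow all five in defined glucose medium with and without 1 mM tyrosine, using 10 mL in sterile 50 mL flasks at 28°C and 200 rpm. Inoculate from washed overnight cultures to OD600 0.05, and borrow someone for an hour on aseptic technique. If colour is poor, reduce the glucose. Sample every 12 hours or less around first colour, since homogentisate, a likely intermediate, can peak then and be nearly gone while the broth is still darkening. Your isolates may differ, so use your first Orbitrap day to choose one or two isolates and sampling times.

Then run triplicate 5 mL cultures with 1 mM label, filter sterilised. Each takes about 1 mg. Include matching unlabelled cultures, cultures without tyrosine and labelled medium without cells.

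Take 300 µL at inoculation, twice before colouring, promptly at first colour and once within the next 12 hours. Spin cold, add formic acid to the supernatant to 1%, filter and freeze at −80°C. Extract the pellets in cold 80% methanol and freeze those too.

Your acidic C18 phenolics method should suit, starting nearly aqueous and running both polarities. Assuming all six ring carbons are labelled, look for coeluting features 6.020 Da heavier than their unlabelled counterparts. Homogentisate is my leading candidate, so buy that, 4-hydroxyphenylpyruvate and L-DOPA to match retention times and fragments.

Labelling shows that a compound, L-DOPA included, comes from tyrosine, but it could be a side product. Loss of both homogentisate and colour with nitisinone would tie it to the pigment.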